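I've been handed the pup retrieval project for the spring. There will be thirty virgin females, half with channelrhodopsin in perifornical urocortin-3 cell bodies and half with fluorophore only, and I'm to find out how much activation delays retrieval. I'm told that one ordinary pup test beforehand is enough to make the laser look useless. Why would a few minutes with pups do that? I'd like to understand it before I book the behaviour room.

Each latency comes from a female with a history, and every test adds to that history. Controls get quicker from session to session. A female whose first encounter is unstimulated stays parental when these cells are activated later, so my usual baseline would change the animal I meant to measure.

Why? Most likely she learns to parent during that encounter, and stimulation can't override what she has learned. I should write that down as the probable explanation. The order effect itself is solid for retrieval latency, though it may not carry over to time spent parenting.

Either way, I get only one first encounter per mouse, and it needs the light on. I'll habituate to the tether without pups and skip screening for good retrievers, which might act as a baseline.

ON, OFF, ON is a workable order, with fixed gaps of at least a day and identical light for controls. I expect the groups to separate mainly in session three, so I'll test group by session, censoring non-retrievers' latencies. I'm booking three sessions, and the laser goes on in the first.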